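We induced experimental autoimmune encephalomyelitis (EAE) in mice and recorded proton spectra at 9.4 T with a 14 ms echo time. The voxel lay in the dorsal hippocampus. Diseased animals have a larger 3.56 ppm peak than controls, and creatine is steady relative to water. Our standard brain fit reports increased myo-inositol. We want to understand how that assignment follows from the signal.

Overlapping signals add, so the peak equals a × [myo-inositol] + b × [glycine], where a and b are the signals per unit concentration at that position. Its assignment therefore depends on the tissue.

In mouse lumbar grey matter, glycine is plentiful and its term appears to dominate, making the brain convention misleading. This voxel, however, is hippocampal. Glycine there is less than half as abundant as myo-inositol, so the default assignment holds. Keep the standard fit, divide by the stable creatine signal, and report increased myo-inositol, consistent with a glial response.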